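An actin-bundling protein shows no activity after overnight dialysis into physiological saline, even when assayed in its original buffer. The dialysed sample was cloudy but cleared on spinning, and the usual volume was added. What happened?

The protein most likely precipitated during dialysis and was removed by the spin. The cloudiness was your protein, so the usual volume of supernatant contained too little to bundle actin. Returning to the original assay buffer cannot replace what was lost.

1. Measure the supernatant concentration and run equivalent fractions of starting material, supernatant and pellet on SDS-PAGE. A strong pellet band confirms precipitation.
2. If some protein remains soluble, repeat the assay at the original molar concentration alongside undialysed stock. Normal activity means you simply added too little. If it is still inactive, suspect soluble aggregates or loss of a stabilizing component.
3. If you kept the pellet, try resuspending it gently in cold original buffer with fresh DTT. Clarify and test it, but use a fresh aliquot for quantitative work.

Next time, compare the two buffers for changes in salt, pH, glycerol and reducing agent. Test small samples overnight, starting with 20 mM HEPES at pH 7.5, 150 mM KCl, 1 mM DTT and 5 to 10% glycerol. Keep the protein more dilute and the pH about a unit or more from its isoelectric point.

If it still precipitates, store it concentrated in its original buffer and dilute directly into the assay, matching the buffer carryover in your controls. Always remeasure concentration after dialysis and spinning.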